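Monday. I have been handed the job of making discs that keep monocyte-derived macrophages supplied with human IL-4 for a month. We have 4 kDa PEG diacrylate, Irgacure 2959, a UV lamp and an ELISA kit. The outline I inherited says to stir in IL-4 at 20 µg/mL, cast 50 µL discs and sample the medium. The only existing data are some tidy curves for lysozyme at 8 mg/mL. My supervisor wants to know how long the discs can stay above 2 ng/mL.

A dilute cytokine can become almost entirely undetectable during photocuring, while a concentrated protein comes through looking fine. The likely reason is that radicals damage or anchor a small quantity of protein. My IL-4 would be 400 times more dilute than that lysozyme, so the small quantity could be everything I add. I might recover a percent or less. I will therefore make empty discs and load them afterwards.

What will then hold the IL-4 for a month? It is positively charged, so I want an anionic comonomer, 3-sulfopropyl acrylate potassium salt (SPAK). Plain PEGDA would give me only days of strong output.

I will dissolve 0.5% w/v Irgacure in PBS at 70 °C under foil, let it cool, and add 10% PEGDA and 5% SPAK. The discs get ten minutes at 365 nm with oxygen excluded, then five days in 2.5 mL PBS each at 37 °C. After sterilising and three rinses, each sits in 250 µL of IL-4 at 2 µg/mL for 24 hours at 37 °C.

That offers 500 ng. To learn what went in, I must subtract whatever remains in the soak and subsequent rinses, allowing for losses in a tube without a disc.

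Each disc then goes into 1 mL of medium with serum. I will collect and replace all of it at 2, 4 and 6 hours, daily to day five, and every three days afterwards. Fraction released is Σ(concentration × collected volume)/uptake, although my supervisor's question needs each interval's concentration compared with 2 ng/mL. Soak strength is my control over dose, and SPAK is my control over duration.

Finally, I will compare CCL18 and CCL22 induction by week-four medium, matched fresh IL-4 and empty-disc medium. Direct contact between discs and cells is untested, so that needs its own pilot.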